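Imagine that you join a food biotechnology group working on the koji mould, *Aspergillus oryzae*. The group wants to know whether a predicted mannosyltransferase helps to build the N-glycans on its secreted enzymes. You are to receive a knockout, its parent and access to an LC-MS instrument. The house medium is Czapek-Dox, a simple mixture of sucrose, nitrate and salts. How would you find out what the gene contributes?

A knockout experiment works by loss, and you can only see a loss if the parent makes the product in your flask. So your most important decision comes before you touch the instrument. You have to choose what to grow the mould in.

Consider a relative, *Aspergillus fumigatus* AfS35. Grow it in Sabouraud broth, and its secreted proteins carry extra N-glycans that need the enzyme Och1. Grow it in minimal medium, and they aren't there, probably because expression of the gene is lower. Anyone using only minimal medium would dismiss a working enzyme. We can't assume that koji behaves likewise, so we check.

First, put both strains into Czapek-Dox and into a rich broth on the same day. Sabouraud is a reasonable candidate. Each litre contains 40 grams of glucose and 5 grams each of pancreatic casein digest and peptone, at pH 5.6. AfS35 gets three days at 37 °C, and you should use a temperature that suits your mould.

Second, include flasks with no fungus, because rich broth brings signals of its own.

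Third, put the gene back into the knockout under a strong constitutive promoter, such as *gpdA*, and grow that strain alongside.

Fourth, profile the glycans from equal amounts of secreted protein. You want a peak that is in the parent, gone from the knockout, absent from the empty broth and back when the gene is returned.

What if parent and knockout agree in both media? You have no verdict yet, so turn to the constitutive strain. New peaks tell you that the enzyme can act when plentiful, leaving its native role open. If there are no new peaks, don't write off the gene, and try other media first.

And if you do find your peak? Stay with Czapek-Dox if it shows there. If it shows only in the rich broth, move the project into that broth.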